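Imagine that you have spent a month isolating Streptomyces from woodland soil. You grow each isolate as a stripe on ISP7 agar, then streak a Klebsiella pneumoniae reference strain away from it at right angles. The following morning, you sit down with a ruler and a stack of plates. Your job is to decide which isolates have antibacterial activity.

An indicator can flourish next to an active producer and be inhibited farther away. We call that a paradoxical zone. The evidence is slim and the cause unsettled, but it has been seen with just these organisms on this agar. If you measure only to the first growth, you may write zero for a useful isolate.

So make the entire streak readable. Swab a 0.5 McFarland suspension evenly, mark both ends, and do the same on producer-free agar of the same batch and age. Those controls must grow uniformly.

Now travel along each test streak, comparing as you go. Wherever growth is missing, or thinner than control variation allows, note the start and end distances from the producer and subtract. Add up the missing and the thinned lengths separately.

If you find distant inhibition, keep the isolate and try fresh inoculum, swabbed the opposite way. A real zone should stay at about the same distance. You may call an isolate inactive here only when its whole streak looks like the control.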